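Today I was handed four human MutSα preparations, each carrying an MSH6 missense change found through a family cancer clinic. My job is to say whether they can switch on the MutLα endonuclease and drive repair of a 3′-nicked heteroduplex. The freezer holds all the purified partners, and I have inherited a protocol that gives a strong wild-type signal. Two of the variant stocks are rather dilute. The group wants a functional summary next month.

The routine choice would be to put all four through the inherited buffer, but a condition chosen for a good wild-type signal may flatter a damaged protein. With yeast proteins, an activation defect can be invisible at 100 mM KCl and severe at 140 mM. Showing that repair needs the endonuclease would not protect me, since the masked mutant needs it too. Above all, then, I need two salt levels, shared by both readouts.

I'll begin with bookkeeping. At each stage, total salt is Σ(salt concentration × volume added)/reaction volume. My dilute stocks will bring in extra storage buffer, so I must balance the tubes.

Next I'll make sure that dropping MutLα nearly abolishes repair. I'll titrate EXO1 from about 0.2 nM with 5 nM DNA, because too much could bypass incision.

For assembly, I'll borrow the yeast recipe and check it on human wild type. DNA, MutSα, MutLα, PCNA and RFC get ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese before the rest goes in. I mustn't hold the metals back until later.

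Then each variant goes alongside wild type at 100 and 140 mM, stepping the upper value down if wild type suffers. The yeast evidence is slim and may not transfer, so my own titration must set that value.

At identical totals, I'll run thirty-minute incision reactions without EXO1, RPA or polymerase, then probe the nicked strand from a denaturing gel. Two-hour repair could understate a partial loss.

From three or more experiments, I'll tabulate (variant − background)/(wild type − background) by salt level and look for a decline. If the assays conflict, I'll raise salt in the passing one, lower it in the failing one, and see whether both flip. Even a clean pass will need confirmation in cells.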